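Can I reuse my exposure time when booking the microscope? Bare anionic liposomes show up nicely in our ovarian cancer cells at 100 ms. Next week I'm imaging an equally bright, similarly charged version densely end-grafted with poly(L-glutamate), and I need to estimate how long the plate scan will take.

Allow for roughly a tenth of the liposome signal, so perhaps one-second exposures, which also collect more autofluorescence. Dense poly(L-glutamate) grafts can mask the binding that bare liposomes already have, even at matching charge. Adsorbing that polymer over a polycation instead raises association about tenfold. Both figures rest on one ovarian line, and other grafts can help, as anchored hyaluronan does in CD44-rich liver cancer cells. Before booking, image bare and coated particles at equal dose in your cells, subtract background, and divide 100 ms by the coated-to-bare ratio.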